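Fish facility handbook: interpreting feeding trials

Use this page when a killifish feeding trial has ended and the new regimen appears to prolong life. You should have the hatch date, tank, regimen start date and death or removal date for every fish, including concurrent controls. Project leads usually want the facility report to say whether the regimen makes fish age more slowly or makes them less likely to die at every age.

1. **Schedule an independent hatch before labeling the regimen.** The overall benefit can repeat while its division between baseline mortality and aging rate changes sharply. Tight intervals from one hatch cannot reveal this.
2. **Headline the Cox hazard ratio and survival curves.** They do not depend on that division.
3. **Fit the Gompertz hazard, a·exp(bt), by hatch and regimen, from regimen onset.** Record a and ln(2)/b together, with intervals, because the estimates compensate. Unusually few early losses in treated tanks can masquerade as faster aging.
4. **Compare fitted with observed survival, then refit with delayed entry and with the oldest fish censored.** This exposes conclusions that depend on extreme lifespans.
5. **Calculate z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²).** Each Δb is one hatch's treated-minus-control slope, and SE is its standard error. Repeat for log baseline. This tests disagreement directly.
6. **Assign a label only when sign and size repeat.** Otherwise, record the division as unresolved.

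These precautions derive from sparse mouse evidence, so keep every hatch's estimates to learn how much ours vary.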